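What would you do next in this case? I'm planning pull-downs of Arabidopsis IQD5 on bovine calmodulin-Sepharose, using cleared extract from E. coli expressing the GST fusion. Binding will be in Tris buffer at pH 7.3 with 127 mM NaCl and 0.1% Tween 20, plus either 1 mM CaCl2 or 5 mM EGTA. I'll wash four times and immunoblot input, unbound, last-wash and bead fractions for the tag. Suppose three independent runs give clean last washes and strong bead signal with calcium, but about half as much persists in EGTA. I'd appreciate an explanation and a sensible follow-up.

The signal surviving EGTA is the informative part, and it suits an IQD protein. Its IQ67 domain contains IQ motifs, which can bind calcium-free calmodulin, interleaved with motifs that favour the calcium-loaded form. At pH 7.3, 5 mM EGTA leaves negligible free calcium, and the clean last washes argue against carryover.

Could GST be doing the binding? It would have to stay on through four washes in amounts approaching your strong calcium signal. GST has no appreciable affinity for calmodulin or plain Sepharose, and your salt and Tween suppress weak sticking, so that is unlikely. The sensible reading is that IQD5 binds both forms of calmodulin, with roughly twice the recovery in calcium.

Next I would map the binding. Compare full-length IQD5, the isolated IQ67 domain and an IQ67 deletion in both buffers, with GST alone as the usual baseline. Then mutate the conserved IQ residues. I would expect the deletion to lose binding in both conditions, and the IQ mutants to lose it most clearly in EGTA.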